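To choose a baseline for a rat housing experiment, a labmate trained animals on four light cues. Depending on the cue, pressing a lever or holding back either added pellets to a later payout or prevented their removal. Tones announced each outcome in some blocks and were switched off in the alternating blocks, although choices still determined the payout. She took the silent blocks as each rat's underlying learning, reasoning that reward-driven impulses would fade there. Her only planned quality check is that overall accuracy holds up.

That check could pass while the baseline is distorted. Switching off the tones leaves the lights' learned value in place. In people, removing feedback can reduce pressing mostly for loss cues, so errors increase on go-to-avoid and decrease on nogo-to-avoid. These shifts largely cancel in overall accuracy, which may even improve, but they add together in the Pavlovian bias score. Her working prediction should be a larger bias during silence.

I recommend finding each rat's four accuracies in every block and calculating (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). She should compare silent and tone blocks in a mixed model that includes block number, look at which conditions moved, and carry two separate baselines into the housing experiment.

The human evidence is modest, and neither the size nor the direction can be assumed for rats. Comparing each silent block with the tone blocks beside it will help her check. Should the bias grow, she cannot yet call it stronger Pavlovian influence. Outcomes may seem less controllable, or the animals may simply be more reluctant to press.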